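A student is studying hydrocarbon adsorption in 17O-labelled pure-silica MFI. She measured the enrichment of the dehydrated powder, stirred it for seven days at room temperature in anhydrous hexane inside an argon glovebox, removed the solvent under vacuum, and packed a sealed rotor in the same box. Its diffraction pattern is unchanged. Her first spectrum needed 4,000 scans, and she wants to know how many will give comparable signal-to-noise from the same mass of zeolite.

Signal per milligram is proportional to the framework's 17O fraction. If unlabelled oxygen replaces a fraction f, the signal scales as 1 − f. Signal-to-noise grows with the square root of the scan count, so the required scans scale as 1/(1 − f)².

In liquid water, f can be substantial even for hydrophobic zeolites, because Si–O–Si bonds break and re-form. Here the liquid was anhydrous hexane, which contains no oxygen, and the handling was dry. Thus f is effectively zero. She should keep her measured enrichment and run the usual 4,000 scans.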